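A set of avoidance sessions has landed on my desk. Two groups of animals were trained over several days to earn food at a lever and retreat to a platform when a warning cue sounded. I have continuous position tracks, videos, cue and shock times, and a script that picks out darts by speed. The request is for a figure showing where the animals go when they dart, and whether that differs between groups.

A quick tally of the zones touched during each dart could show animals busy at the platform when they were really arriving from the lever. The script keeps only the fast frames, and 0.3 s at 25 cm/s is just 7.5 cm of track. Groups taking identical routes could look different simply because they reach top speed in different places.

I will still detect darts as usual, merging fragments under about 0.8 s apart, and take counts, speeds and durations from those bouts.

The essential addition is a second label based on the track from onset − w to offset + w, starting with w = 1 s. Every dart gets classified as platform, lever, both or neither, once without that margin and once with it. Plotting the lead-in, dart and follow-through in three colors will show me what was cut off.

I know of no general figure for how many trips get missed, and one second is only a starting value. I will see when dart-aligned speed returns to baseline, watch some clips, and rerun at half and double my chosen w. Any longer window touches more zones, so I also need equally long non-dart windows matched for animal, cue period and starting zone. Windows overlapping shocks or adjacent darts get flagged.

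For each set of labels, I will fit the multilevel multinomial model log[P(category)/P(neither)] = group × day + animal-specific intercept and day slope. I will compare predicted probabilities, since a rare reference category can make coefficients deceptive.

The figure needs two panels, one for where movement is fast and one for the routes containing it. I cannot call a "both" trajectory a retreat until I have checked that the lever came first. I must also ask whether chambers and platforms were the same size before crediting any difference to the treatment.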